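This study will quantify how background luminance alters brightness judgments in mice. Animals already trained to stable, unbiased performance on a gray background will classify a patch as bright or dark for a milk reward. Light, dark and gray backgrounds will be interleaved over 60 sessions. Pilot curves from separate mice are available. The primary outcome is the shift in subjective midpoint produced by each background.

Each background's reward boundary will be placed at its continuously estimated perceptual shift, excluding decision bias. A fixed boundary would pay mice to cancel the effect, even with random rewards for ambiguous patches, because the other errors would fall predominantly on one side.

The joint model will be Pr(bright) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), where x denotes log luminance relative to the trained midpoint, Φ the cumulative normal, λ lapses, S_c noise, D shared decision bias, and P_c perceptual shift, zero on gray.

Pilot-informed priors, refitted hierarchically between sessions, will supply starting boundaries. Updating will follow every trial once all conditions have been sampled. "Bright" will earn milk above P_c's posterior mean, and "dark" below.

We assume unbiased perception on gray, a common D, and estimation faster than criterion learning. Given limited validation, we will first require recovery from simulated learners with priors misplaced by two standard deviations. Residuals from a time-independent model will be regressed on session number to flag shrinkage, although stability cannot establish accuracy.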